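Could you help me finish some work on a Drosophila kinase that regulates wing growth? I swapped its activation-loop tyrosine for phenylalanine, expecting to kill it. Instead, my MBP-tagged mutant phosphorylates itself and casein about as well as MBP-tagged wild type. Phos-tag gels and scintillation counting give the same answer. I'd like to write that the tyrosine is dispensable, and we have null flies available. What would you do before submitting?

Your signals come from a kinase that folded and was assayed while attached to a large, highly soluble partner. MBP might be supporting a fragile mutant, although wild type needs no such help. The same mutant could be almost silent on GST, and neither readout would warn you. Evidence for such reversals is narrow and their cause is unsettled, so test yours directly.

1. Most importantly, prepare wild-type, mutant and kinase-dead proteins with GST and MBP together. Cleave some of each and remove the freed tag.
2. Follow self-phosphorylation and casein phosphorylation over linear time courses, using equimolar enzyme from independent preparations.
3. Work out (mutant rate − dead rate) / (wild-type rate − dead rate) for each version.
4. Write that phenylalanine is tolerated only if all versions retain activity. If they diverge beyond preparation variability, report that dependence and investigate stability, aggregation and loop phosphorylation.
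5. Put native-promoter mutant and wild-type transgenes into your null flies, confirming similar protein levels. An active fusion doesn't guarantee rescue, and failed rescue could reflect a regulatory defect.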